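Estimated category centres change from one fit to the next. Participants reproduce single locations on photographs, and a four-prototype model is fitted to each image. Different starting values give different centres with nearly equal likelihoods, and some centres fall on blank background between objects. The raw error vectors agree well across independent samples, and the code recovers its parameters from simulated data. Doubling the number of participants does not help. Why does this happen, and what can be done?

The likeliest explanation is that four point prototypes are the wrong description of these images. Photographs can have many attracting regions, including extended edges and contours. The model then has several equally mediocre compromises available, and a centre covering two objects lands on the background between them. Your replicable error vectors show that the signal is real, while parameter recovery only shows that fitting works when the model is true. More participants cannot repair that mismatch.

Two other causes could contribute. Centres may trade off against weights and category widths, especially where targets are sparse, which calls for shared parameters across images or more target locations. The optimiser may also be stopping early, so run 50 to 100 starts with tighter tolerances, and match centres across fits to remove label switching.

The quickest check is to plot each solution's predicted vectors over the smoothed observed ones. Residual patterns that replicate across samples indicate the wrong model. Different centres giving the same accurate predictions indicate that the parameters are not identifiable.

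I would then proceed as follows.

- Estimate the error field directly with kernel smoothing or a generalised additive model. Find where vectors converge, and bootstrap participants to see which regions are stable.

- Fit roughly 2 to 20 prototypes and compare them with that smooth field, holding out target locations as well as participants. If prediction keeps improving as centres multiply, don't interpret them as categories.

- If you need a detailed map, use serial reproduction, where each response becomes the next participant's target. About 500 chains per image, started at random positions and run for about 20 steps or until the distribution settles, concentrate responses at attractors without fixing their number. Smooth the final positions with a Gaussian kernel about 0.04 of the image size wide, and keep only peaks that survive splitting the chains in half and varying that width. Report smoothing and exposure time with any count, since both can change it. Pilot on two or three images, as this takes many trials.

Convergence alone does not establish prototypes, because uneven encoding precision can produce it too. A discrimination task at convergent and other locations would help separate those accounts. Meanwhile, report the error field itself, which is already a reproducible result.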